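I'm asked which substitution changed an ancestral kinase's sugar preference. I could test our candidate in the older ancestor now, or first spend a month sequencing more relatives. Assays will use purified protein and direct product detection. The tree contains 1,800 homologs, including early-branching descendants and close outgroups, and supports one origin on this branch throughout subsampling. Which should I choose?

Interference from coupling enzymes isn't a concern, since we detect product directly. My tests do all rely on one inferred history, and a shared weak step can mislead every test at once. Export reporters on the same tether, for instance, would all look slow if their release were delayed.

For ancestors, that weakness is thin sampling, which can turn later convergent gains into one early change. A mutant then works despite being historically irrelevant. But our tree already includes the relatives that would expose this, and the single origin is stable.

I'll go straight to mutagenesis and compare the mutant with both ancestors on both sugars. Placement is well supported, so if it reproduces the shift, I'll call it a likely historical cause.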